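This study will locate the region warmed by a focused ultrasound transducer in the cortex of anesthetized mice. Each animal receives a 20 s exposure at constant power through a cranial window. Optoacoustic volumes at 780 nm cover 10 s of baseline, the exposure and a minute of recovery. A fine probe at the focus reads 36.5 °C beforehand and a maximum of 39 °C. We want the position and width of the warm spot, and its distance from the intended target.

The analysis will use a conventional map of signal gain. Such maps can mislead during brain ablation, when coagulation increases scattering and probably deprives the core of light, making its signal drop under continued heating. Here the focus reaches only 39 °C for a few seconds, far short of coagulation. The gain should therefore follow the temperature-driven increase in the Grüneisen parameter, and the largest fractional gain marks the greatest warming.

1. We will register all volumes to the baseline to reduce breathing motion.
2. For each voxel, we will calculate the baseline median B and convert the signal S to (S − B)/B. We will mask voxels whose baseline is near the noise floor, along with large vessels, where blood changes can alter absorption.
3. We will exclude voxels that decline as soon as heating starts, since these are probably limited-view artifacts.
4. We will average the final 2 s of the exposure to form the gain map, applying the same light spatial smoothing in every animal.
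5. We will define the warm spot as the connected region above half the peak gain, provided that the peak clearly exceeds baseline noise.
6. We will report its centroid, its offset from the target, and its full width at half maximum along and across the beam. These dimensions describe warming and will not be reported as a lesion size.
7. We will verify that an unsonicated region in the opposite hemisphere remains flat.

Reports of how optoacoustic signals behave in heated tissue vary among laboratories, so we will also inspect each focal trace. It should climb or level off until the power stops and then return toward baseline.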